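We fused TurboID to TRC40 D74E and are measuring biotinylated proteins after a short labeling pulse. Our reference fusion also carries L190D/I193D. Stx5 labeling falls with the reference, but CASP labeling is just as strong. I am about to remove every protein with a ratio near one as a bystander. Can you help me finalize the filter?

Hold off, because your reference may still bind clients. Its aspartates can shift groove selectivity, releasing ordinary cargo while retaining golgins such as CASP that have a central transmembrane histidine. Flag candidates by that residue, regardless of backup pathways. Add a D74E/L190K/I193K fusion, normalize labeling to bait, and compare both mutants with D74E. Loss only with lysines suggests charge-sensitive groove binding. Persistence with both, which is expected for CASP, suggests another mode or simple proximity, so confirm by pull-down. The histidine's role is unproven, and mutating it will test that.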